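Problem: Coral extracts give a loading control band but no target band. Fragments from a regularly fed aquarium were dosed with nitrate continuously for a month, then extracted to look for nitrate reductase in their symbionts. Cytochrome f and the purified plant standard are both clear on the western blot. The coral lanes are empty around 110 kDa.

Likely cause: Symbionts accumulate this enzyme when nitrate returns after a shortage. Under constant supply it can fall below detection, so empty lanes establish neither a failed assay nor a lack of assimilation.

Remedy: Change the conditioning and sampling schedule.

1. Stop feeding the corals two weeks ahead.
2. Hold them in nitrogen-depleted seawater for 24 hours.
3. Add 50 μM nitrate in the light, without ammonium.
4. Sample at zero, three and six hours. Do not miss the middle sample, because the band is usually weak at three hours and fades by six.
5. Process immediately, preferably isolating the symbionts for a stronger signal.
6. Run purified enzyme and extract from a starved, nitrate-resupplied culture alongside. Divide the background-corrected 110 kDa band by the 32 kDa cytochrome f band.

Limits: Unenriched seawater can also produce a band, making it an unreliable negative control, and enrichment may not exceed it. Evidence covers few corals, at nitrate levels far above those on reefs, so pilot the schedule in your species. Assimilation claims require activity or isotope measurements.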